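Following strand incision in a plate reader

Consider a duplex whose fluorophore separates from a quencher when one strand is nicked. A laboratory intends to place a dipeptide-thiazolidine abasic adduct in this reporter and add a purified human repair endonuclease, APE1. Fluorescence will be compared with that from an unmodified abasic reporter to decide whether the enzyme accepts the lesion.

The usual approach uses standard buffer and adds enzyme when the trace stays flat, but 10 mM MgCl2 suppresses incision of this adduct even with micromolar APE1. Its pH of 7.5 matters less.

Run parallel wells at 0.1 mM MgCl2 and pH 6.8, where slow cutting is a good bet in this new duplex too. Titrate to saturation, then record for about 40 minutes instead of adding enzyme. Fluorescence cannot identify what was cut, so run 3′-labelled material on a gel. Accept the lesion as a substrate if a peptide-bearing fragment trails the AP product.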